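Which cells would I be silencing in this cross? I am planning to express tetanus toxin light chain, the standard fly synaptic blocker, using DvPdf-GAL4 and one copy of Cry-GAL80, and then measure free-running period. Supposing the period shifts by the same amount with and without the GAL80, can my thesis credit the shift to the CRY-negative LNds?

That result would not be enough. The PDF-positive s-LNvs are regarded as CRY-positive, yet DvPdf-GAL4 stays active in them with one Cry-GAL80 copy, which does remove the fifth s-LNv and the CRY-positive LNd. Whether your blocker reaches working levels in the escaping cells is unproven, so they remain candidates. To exclude them, first try adding Pdf-GAL80, which represses this driver in PDF neurons on its own. Image that exact genotype with GFP and a PDF stain beside a no-GAL80 control. Keep those s-LNvs on your targeted list until their cell bodies and projections are clear.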